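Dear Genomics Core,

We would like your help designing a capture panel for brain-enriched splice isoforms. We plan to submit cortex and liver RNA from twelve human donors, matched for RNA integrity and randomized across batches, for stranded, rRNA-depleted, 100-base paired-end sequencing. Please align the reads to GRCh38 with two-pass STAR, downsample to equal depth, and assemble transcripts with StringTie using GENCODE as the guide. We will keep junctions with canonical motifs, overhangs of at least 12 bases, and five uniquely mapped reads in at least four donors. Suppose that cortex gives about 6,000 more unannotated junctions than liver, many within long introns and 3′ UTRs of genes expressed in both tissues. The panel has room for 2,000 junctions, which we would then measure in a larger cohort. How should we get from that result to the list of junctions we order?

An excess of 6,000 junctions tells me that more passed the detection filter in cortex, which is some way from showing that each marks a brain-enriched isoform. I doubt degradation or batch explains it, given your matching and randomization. Your filters should remove random alignment accidents, but could a systematic one pass them? The locations suggest a way. Long introns and 3′ UTRs contain many closely related repeats, and rRNA depletion retains plenty of intronic RNA, probably more in cortex. When an unspliced repeat read mismatches the reference, STAR may improve its score by jumping to a nearby copy. Such a junction can be canonical, uniquely mapped and present in every donor, and StringTie would simply inherit it.

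I would therefore make repeat screening the first step. Run EASTR on each alignment and on the guide annotation. It compares the sequence around the two splice sites, then checks genomic copy number and whether the supposedly spliced sequence exists unbroken in the genome. Discard the alignments it flags, keeping other junctions even when they overlap repeats.

Then reassemble and recount, treating only the remaining cortex excess as potentially biological. Rank those junctions by the difference in usage between tissues, with donors paired and adequate coverage in both, and order the best 2,000 or fewer.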